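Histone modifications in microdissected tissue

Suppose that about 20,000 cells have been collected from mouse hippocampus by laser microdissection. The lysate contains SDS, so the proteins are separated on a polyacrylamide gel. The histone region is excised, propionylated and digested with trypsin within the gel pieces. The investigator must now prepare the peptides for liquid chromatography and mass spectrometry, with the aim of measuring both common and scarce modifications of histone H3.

Histone peptides recovered from a gel are incompletely labeled by the phenyl isocyanate (PIC) treatment used for in-solution digests. After 60 minutes with 3 µl of 1% PIC, an appreciable share of N-termini remains free. Each affected peptide appears in two forms, so its labeled peak shrinks and a scarce modification may be missed. **Use 5% PIC for 90 minutes**, and do not assume that extra time can replace extra reagent.

1. Extract the pieces with 50% acetonitrile, followed by 100%. Leave out formic acid, which interferes with labeling.
2. Reduce the extract to less than 3 µl and make it up to 9 µl with water. Add 1 µl of 1 M triethylammonium bicarbonate to give pH 8.5.
3. In a fume hood, freshly mix 5 µl of PIC with 95 µl of acetonitrile. PIC is toxic when inhaled.
4. Add 3 µl of this stock, giving about 105 mM, and hold at 37 °C for 90 minutes.
5. Add 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile, and desalt.
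6. Separate the now more hydrophobic peptides, initially with 10–45% solvent B (80% acetonitrile, 0.1% formic acid) over 50 minutes.

These conditions originate in a single laboratory, so rehearse them on spare tissue taken through a gel. Set N-terminal PIC (+119.0371 Da) as a variable modification, because a fixed setting hides failures. For several abundant peptides, calculate labeled area ÷ (labeled area + unlabeled area). This index is only comparative, since the forms ionize differently and short unlabeled peptides can go undetected. If much unlabeled signal persists, verify pH and reagent freshness before adjusting concentration and time separately.

Cell number still limits coverage. About 1,000 cells suffice for many common marks, but full coverage of the H3K27/H3K36 peptide takes roughly 100,000, well beyond this sample.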